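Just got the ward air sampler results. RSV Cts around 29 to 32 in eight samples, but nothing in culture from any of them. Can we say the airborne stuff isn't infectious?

No. You can say that RSV RNA was detected but infectious virus wasn't recovered under your sampling and culture conditions. Those negatives are weak evidence for three reasons:

- At Cts of 29 to 32, culture often fails even with fresh clinical swabs.
- Samplers inactivate RSV through drying and shear, especially on dry filters or during long runs.
- Delays and freezing cost further infectivity, as can a day in the fridge, since many clinical strains are less stable at 4°C than at 20°C. They can also grow with little obvious CPE.

For the next round, I'd use a condensation growth sampler if you can borrow one, or otherwise collect into liquid for 15 to 30 minutes. Sample within a metre of patients early in their illness, keep the material at about 20°C in protein-containing transport medium, and inoculate HEp-2 cells within a few hours. Read by immunostaining at five to seven days, with one blind passage. Save day zero supernatant, since a clearly falling Ct supports replication.

First, spike the collector with a known titre of lab RSV, run it on clean air in the safety cabinet, and compare it with an unrun spike. If RNA survives but infectivity collapses, your method could easily be missing live virus.

For the current results, I'd write: "RSV RNA was detected in eight air samples (Ct 29 to 32). Culture was negative, but low concentrations and possible sampling losses mean infectious virus cannot be excluded."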